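An imaging physicist might assume that dark lamps emit no radio noise. However, switched-off lighting can still disturb weak deuterium scans, probably because its electronics remain powered. Only isolating the circuit provides a trustworthy reference.

Yeast workers similarly trust that withholding an inducer gives a blank. But a strong secretor's colony blot can stay fully dark, probably because leaked protein builds up and saturates detection. They need a strain lacking the gene. In both fields, "off" leaves enough to register.

**Exercise.**

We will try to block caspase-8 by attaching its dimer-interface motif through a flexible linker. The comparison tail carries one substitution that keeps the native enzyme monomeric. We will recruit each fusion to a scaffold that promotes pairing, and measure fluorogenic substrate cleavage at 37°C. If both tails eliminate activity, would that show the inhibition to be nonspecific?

**Solution.** A minimal change is standing in for absence, which fails wherever a remnant can be magnified. The substitution resembles the light switch, while the linker, like the blot membrane, concentrates what remains, here beside an intact site. Both tails might thus inhibit specifically, so the conclusion doesn't follow.

Point-mutant tails can fully inhibit caspase-9, probably by residual binding, although for caspase-8 this is only a suspicion. The scaffold is no guarantee, since whatever favours pairing may favour capping too. Make a scrambled tail with identical composition and linker, shifting the key contacts out of register. Test it at equal concentration on the same scaffold. If the block is specific, the scramble should match unfused enzyme.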